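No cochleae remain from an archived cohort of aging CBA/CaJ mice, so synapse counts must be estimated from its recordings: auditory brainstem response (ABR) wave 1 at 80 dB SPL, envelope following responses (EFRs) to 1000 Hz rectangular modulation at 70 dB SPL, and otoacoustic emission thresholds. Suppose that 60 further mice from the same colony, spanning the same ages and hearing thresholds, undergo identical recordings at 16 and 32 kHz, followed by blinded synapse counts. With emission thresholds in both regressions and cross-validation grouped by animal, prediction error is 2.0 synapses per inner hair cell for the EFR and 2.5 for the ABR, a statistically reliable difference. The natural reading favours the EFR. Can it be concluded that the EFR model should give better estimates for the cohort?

The first thing to consider is whether the comparison gives the EFR an advantage that it would lose in the archive. The two measures differ in level and stimulus, so your result cannot show that EFRs are inherently more sensitive to synapse loss. However, those are the very recordings you hold, so any benefit from the stimulus settings should carry over.

Outer hair cell loss could also affect the measures unequally, particularly at 70 versus 80 dB SPL, and either response could approach the noise floor in old ears at 32 kHz. That would matter if you calibrated in healthier mice and then extrapolated. Here the ages, thresholds and recordings match, and both models include emission thresholds, so those weaknesses are already reflected in the prediction errors. Likewise, a model trained on acute noise damage might transfer poorly to aging, but yours uses mice from the same colony across the same ages.

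Could the advantage come from the analysis? Measurements from one mouse are correlated, but grouping the cross-validation by animal prevents them from leaking between training and testing. Both models are judged against the same blinded counts, so random counting error should not favour either. The difference is also statistically reliable, which makes chance an unlikely explanation.

Finally, the 1000 Hz EFR may include hair cell or brainstem contributions alongside the auditory nerve response. That would complicate a claim about mechanism, but you need only prediction, which has been tested directly against histology with any such contributions present.

So yes, given that result, the EFR model should give better estimates for the archived cohort on average, though not necessarily for every mouse. Use it as planned, with an expected error of about 2 synapses per inner hair cell.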